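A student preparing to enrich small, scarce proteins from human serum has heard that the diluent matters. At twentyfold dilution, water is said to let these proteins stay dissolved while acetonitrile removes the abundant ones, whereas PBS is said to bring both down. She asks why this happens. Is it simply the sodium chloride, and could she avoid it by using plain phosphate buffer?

Salt is one possible explanation, but PBS also differs from water in ion type and pH control, so phosphate or pH could be responsible. Omitting sodium chloride is no cure, since 50 mM phosphate at pH 7.5 also closes the window that water gives at 60–65% acetonitrile. To investigate, precipitate spiked serum at 60% using water, PBS and 140 mM NaCl, measuring target and albumin in both fractions. Loss with NaCl but not water implicates salt, while loss only with PBS implicates its pH or ingredients. For the enrichment itself, start with water.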